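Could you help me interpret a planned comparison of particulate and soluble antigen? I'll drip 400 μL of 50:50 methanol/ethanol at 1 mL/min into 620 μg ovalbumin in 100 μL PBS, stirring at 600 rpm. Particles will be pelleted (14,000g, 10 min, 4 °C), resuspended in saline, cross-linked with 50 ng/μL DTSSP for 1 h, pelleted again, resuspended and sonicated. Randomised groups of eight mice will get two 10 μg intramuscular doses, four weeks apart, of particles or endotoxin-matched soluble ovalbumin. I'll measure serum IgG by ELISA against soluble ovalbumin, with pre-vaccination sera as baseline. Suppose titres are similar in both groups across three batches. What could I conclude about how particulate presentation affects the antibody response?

Let's start with where this recipe comes from. Alcohol desolvation was largely worked out on serum albumin, a helical protein braced by 17 disulfides that recovers fairly well from solvent exposure, and usually for drug carriers, where the fold hardly matters. We need more from it, because our comparison assumes that the particles contain the same antigen as the soluble dose.

Ovalbumin is a poor fit for that assumption. It is a metastable serpin with one disulfide and four buried free thiols, and once unfolded it tends to aggregate irreversibly. We are taking it to 80% alcohol, returning it to saline before cross-linking, and keeping whatever still pellets. That selects for protein that no longer redissolves, so substantial denaturation is likely. DTSSP then fixes that state and modifies some lysines.

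Would this be enough to matter? Many antibodies to native ovalbumin recognise conformational epitopes. Our particle group could make more antibody overall, with much of it directed at unfolded protein that the ELISA detects poorly. Adsorption to plastic partly unfolds the coating, which softens this bias without reliably removing it. As a rough illustration, a threefold gain from particulate presentation would vanish if only a third of the response recognised the coating. That is plausible here, and all three batches would share the problem.

So we could conclude that this formulation gives about as much IgG reactive with plate-bound ovalbumin as the soluble protein does. We could not conclude that particulate presentation has no effect, because we have probably changed the antigen's fold too. We should probe the particles with conformation-specific antibodies, then titrate the sera against both antibody-captured native ovalbumin and denatured ovalbumin. To isolate presentation, we should add a group given native ovalbumin coupled to preformed particles in aqueous buffer, with its fold and dose verified.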